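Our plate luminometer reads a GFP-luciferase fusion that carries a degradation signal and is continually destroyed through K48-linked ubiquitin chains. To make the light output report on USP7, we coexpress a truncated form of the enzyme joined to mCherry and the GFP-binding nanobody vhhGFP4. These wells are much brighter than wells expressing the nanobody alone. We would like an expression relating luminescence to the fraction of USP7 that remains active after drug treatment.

Light tracks surviving reporter, so write approximately L = B + P + aC. Here B is baseline, P is protection without catalysis, C is additional catalytic rescue, and a is the active fraction. Complete inhibition removes only C/(B + P + C) of the signal. Tight tethering can make P dominate, concealing good inhibitors. Nanobody alone underestimates P, whereas a catalytically dead fusion measures B + P.

Therefore, introduce R35Q into vhhGFP4 to shrink P while retaining recruitment. The evidence comes from fluorescent reporters, so confirm that active fusion far outshines dead fusion at equal expression.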